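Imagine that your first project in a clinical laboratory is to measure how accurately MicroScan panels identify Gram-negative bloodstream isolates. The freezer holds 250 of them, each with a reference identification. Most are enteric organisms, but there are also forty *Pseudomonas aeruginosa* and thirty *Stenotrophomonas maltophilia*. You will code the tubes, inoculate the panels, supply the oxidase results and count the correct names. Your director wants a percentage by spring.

Compare two manufacturers' oxidase products before you open a panel. Use your usual controls and, above all, ten or more confirmed *S. maltophilia* from outside the project. Test from the same overnight blood agar plate, observing each product's reading time. Favor the one that reads this species negative and still detects the positive control, and agree now that it wins any disagreement.

Why bother? Products that agree on *P. aeruginosa* and *E. coli* can disagree on *S. maltophilia*. Oxidase is part of the biotype, so a positive can turn flawless wells into a different non-fermenter. This species is 12% of your collection. If a quarter were misnamed that way, you would lose three percentage points and blame the panel.

When a non-fermenter is misidentified, retest with the other product and recalculate, leaving the wells alone. The right name at 85% or better points to oxidase. Retain positives found by both products, and report accuracy before and after retesting. Support for these precautions is slim, so measure the disagreement on your own bench.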